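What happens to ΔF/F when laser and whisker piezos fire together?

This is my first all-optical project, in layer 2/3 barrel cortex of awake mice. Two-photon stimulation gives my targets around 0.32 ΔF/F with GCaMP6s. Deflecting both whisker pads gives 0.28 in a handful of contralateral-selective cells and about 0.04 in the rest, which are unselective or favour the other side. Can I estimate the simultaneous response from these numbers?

Each transient on a simultaneous trial reflects direct activation by your laser plus the circuit's reaction to touch, which excites some neurons strongly and also brings in inhibition. You might conclude that everybody ends up below the arithmetic total. In fact, the strongly excited cells roughly attain it, and the deficit shows up in the unselective and opposite-side cells.

For your handful, just add the numbers: 0.32 + 0.28 = 0.60. Any inhibition penalty here only makes the estimate too low. For the rest, add them and remove about a tenth of a ΔF/F unit: 0.32 + 0.04 − 0.10 = 0.26. Keep the two averages apart.

This has not been established across many preparations, but you can test it easily. Randomise laser, piezo, both and neither within a session. Plot laser response plus piezo response minus joint response against 2 × AUC − 1, where AUC is the ROC area for touch versus blank on separate trials. The gap should close at high scores. Even then, additive fluorescence does not show that those cells escape inhibition or that their spikes add.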